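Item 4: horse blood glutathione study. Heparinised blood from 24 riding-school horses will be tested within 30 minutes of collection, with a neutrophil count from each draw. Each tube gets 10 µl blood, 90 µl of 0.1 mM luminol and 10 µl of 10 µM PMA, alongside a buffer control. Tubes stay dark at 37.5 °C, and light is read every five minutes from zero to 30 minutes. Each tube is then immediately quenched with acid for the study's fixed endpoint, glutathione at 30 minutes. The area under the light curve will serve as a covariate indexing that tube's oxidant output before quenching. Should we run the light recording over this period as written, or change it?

The final volume is 110 µl, giving about 0.9 µM PMA, 80 µM luminol and an elevenfold dilution of blood. That PMA concentration should activate neutrophils strongly, with light developing over minutes and persisting for tens of minutes. Seven readings will approximate the area under such a broad curve adequately, even if they miss its exact peak.

Depletion is the next consideration. At around four million neutrophils per millilitre, each tube holds 40,000 cells, producing perhaps a few nanomoles of superoxide in half an hour. There are 9 nmol of luminol, and only a fraction of the oxidant reacts with it. Dissolved oxygen contributes about 20 nmol, with more bound to haemoglobin. Neither supply is likely to run out and flatten differences between horses.

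Red cells absorb blue light and scavenge peroxide, so the signal is a relative index. Dilution and the fairly narrow haematocrit range of riding-school horses limit the resulting variation. Neutrophil counts are available to interpret differences, although the covariate properly remains total light per tube. Prompt testing limits cell ageing, and the buffer control shows background activation.

The equine response could still be substantial, or even rising, at 30 minutes. That would matter if the aim were peak response or total burst capacity. Here the covariate describes oxidant production before the acid is added, and anything the cells would have produced later cannot affect the glutathione measured. Recording longer would either delay the fixed endpoint or describe different tubes, while stopping earlier would omit relevant exposure.

Run the recording as written, every five minutes from zero to 30 minutes, and quench immediately. The window matches the exposure the covariate is meant to index, so confidence in this choice is high.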